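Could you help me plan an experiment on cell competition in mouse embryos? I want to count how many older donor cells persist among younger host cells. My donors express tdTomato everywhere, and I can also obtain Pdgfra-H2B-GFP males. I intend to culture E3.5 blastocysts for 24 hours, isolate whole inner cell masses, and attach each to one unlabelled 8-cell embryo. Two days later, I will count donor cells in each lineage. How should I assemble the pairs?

Place the primitive endoderm face of every inner cell mass against the host blastomeres, with the epiblast pointing away. To see that face, cross in the Pdgfra reporter, because tdTomato lights up both sides alike.

Simply attaching the two would leave some endoderm facing outward. It would remain on the surface and occupy the place of trophectoderm. Those embryos form cavities and can even implant, but they do not reach term. Your counts would mix normal and malformed embryos, and you could mistake an assembly fault for the host expelling older cells.

1. Breed donors carrying both labels, and remove the zonae from your hosts.
2. Perform immunosurgery and locate the green layer with a fluorescence stereomicroscope. If the donors vary in stage, orient every one whose endoderm has sorted into a layer.
3. Put the partners, separated, in M2 containing 300 µg/ml phytohaemagglutinin.
4. Rotate the green layer towards the host, and only then push them into contact.
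5. Rinse in M2 and give each pair its own drop of KSOM under oil. Look again, in case a loosely attached donor has rolled.
6. At 48 hours, inspect for surface GFP and stain for CDX2. Count lineages in embryos whose trophectoderm continuously encloses all donor cells, and record the failures separately.

If you cannot get the reporter, do not assume that shape will reveal the faces, as that approach is untested. E3.5 inner cell masses need no orienting, but they reduce the age gap you want to study. You could instead prevent endoderm formation by culturing donors from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074. The host then supplies the endoderm, although the treatment could affect competition and development to term is untested.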